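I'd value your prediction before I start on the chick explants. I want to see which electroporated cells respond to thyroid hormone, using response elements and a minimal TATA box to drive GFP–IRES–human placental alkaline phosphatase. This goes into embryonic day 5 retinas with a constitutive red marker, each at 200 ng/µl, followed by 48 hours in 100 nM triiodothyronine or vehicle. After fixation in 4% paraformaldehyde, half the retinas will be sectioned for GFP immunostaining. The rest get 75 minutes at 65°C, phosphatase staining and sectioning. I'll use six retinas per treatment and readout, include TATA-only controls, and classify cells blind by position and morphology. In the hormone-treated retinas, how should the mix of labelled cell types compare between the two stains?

I'd expect the same mix with both stains, since GFP and phosphatase are made from one transcript, and any cell that activates the element should make both.

What could separate them is translation. GFP is cap-dependent while the phosphatase relies on the IRES, whose efficiency is usually lower and can vary between cell types. To change your counts, though, one type would have to translate it so poorly that it fell below detection. That seems unlikely here. Electroporated cells carry many plasmid copies, the stable enzyme has up to two days to accumulate, and the stain keeps building as it develops. A few-fold difference would mainly change how dark a cell looks, and you're scoring its identity. The heat step removes endogenous phosphatase activity while sparing the placental enzyme.

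The membrane-anchored phosphatase will outline processes better, and GFP will give clearer cell bodies, so count cell bodies in both. The simple expectation holds: you should see the same cell types in similar proportions, within the variation between retinas.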